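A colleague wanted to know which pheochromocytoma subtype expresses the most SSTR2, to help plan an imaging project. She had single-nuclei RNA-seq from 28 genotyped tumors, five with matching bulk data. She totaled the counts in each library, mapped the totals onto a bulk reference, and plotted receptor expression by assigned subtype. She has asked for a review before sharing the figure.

The subtype labels need rebuilding before this figure can be interpreted. Library totals include endothelial, immune and cortical nuclei in proportions set partly by sampling and extraction. They need not resemble bulk RNA, so a tumor can be grouped by its normal cells. Its SSTR2 value is then credited to the wrong subtype.

She should select neoplastic nuclei by chromaffin markers and inferred copy-number changes, also leaving out diploid sustentacular cells, and total only those raw counts. After quantile normalization to the reference's log scale, she should remove each gene's platform offset, estimated as the mean gap between observed and genotype-expected expression. She can then center the reference's variable genes consistently, project into the existing embedding and relabel each tumor from its neighbors.

Her original calls remain a useful comparison. For tumors that switch, she should favor the new label and inspect the excluded cells. Experience elsewhere is mixed, so she should confirm which construction better matches her five bulk samples before redrawing the receptor plot.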